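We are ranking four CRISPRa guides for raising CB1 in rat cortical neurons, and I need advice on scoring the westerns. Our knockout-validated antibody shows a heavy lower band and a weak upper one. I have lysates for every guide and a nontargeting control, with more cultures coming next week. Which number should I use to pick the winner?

Most people would measure the heavy band or the sum, but either can hide activation. Knockout validation shows gene dependence without guaranteeing a response to extra transcription. In activated mouse neurons, the Immunogenes antibody's faint ~45 kDa CB1 band can rise two- to fivefold while its dominant ~33 kDa band barely moves. Findings vary among labs, and rats may differ, so treat your lysates as a pilot. Within each band's linear range, divide its loading-normalized signal by its own control mean. Rank guides on whichever band responds, confirm in next week's cultures, and report both bands.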